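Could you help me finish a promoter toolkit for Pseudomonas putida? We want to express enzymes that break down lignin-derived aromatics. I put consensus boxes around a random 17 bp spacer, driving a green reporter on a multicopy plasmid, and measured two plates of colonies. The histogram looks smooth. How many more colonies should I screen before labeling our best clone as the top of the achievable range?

Find out first whether your library yields fewer colonies than it should. Reassemble it beside a 15 bp spacer library and a version lacking both boxes, using equal DNA, the same competent cells and replicate assemblies. Divide its colony count by each control's count. A deficit exceeding replicate scatter suggests that variants are being lost before you see them. Designs like yours can lose the majority and still give a smooth histogram, and more screening will not find those variants.

Next, sequence several dozen clones from each library. Look for motifs exceeding both their promoterless frequency and chance, which is 1/4^k for k bases at a set position. These may keep cells alive by restraining transcription, so test them in otherwise random spacers before reusing them.

Don't count on a weaker ribosome binding site, since making the RNA may itself be harmful.

The evidence is limited to one E. coli setup, and your host may differ. If counts and composition match the controls, sample as usual. If they indicate selection, label your clone the strongest recoverable in this plasmid.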